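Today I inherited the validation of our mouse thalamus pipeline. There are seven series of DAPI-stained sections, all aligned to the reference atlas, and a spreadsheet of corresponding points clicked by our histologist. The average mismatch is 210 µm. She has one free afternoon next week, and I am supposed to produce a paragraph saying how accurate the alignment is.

I'll give both her and the unchanged pipeline a stack resliced from the atlas, realistically distorted with transforms I keep hidden. Our mismatch could be mostly hers, and reclicking would preserve her systematic slips.

Using true mapping G, estimated mapping T, atlas point a, true section point s and her click h, I'll list her error |G(h) − a|, the pipeline's |T(s) − G(s)| and the combined |T(h) − a| separately. My paragraph will call the real 210 µm combined error and acknowledge that simulation favours the pipeline.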